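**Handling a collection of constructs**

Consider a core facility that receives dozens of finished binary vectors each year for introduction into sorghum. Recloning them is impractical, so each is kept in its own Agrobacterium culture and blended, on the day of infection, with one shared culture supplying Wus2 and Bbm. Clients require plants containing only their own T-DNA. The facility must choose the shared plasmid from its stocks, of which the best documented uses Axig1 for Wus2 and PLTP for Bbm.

The telling detail is that Wus2 travels in a different bacterium from the client's gene. Every acceptable plant must thus arise from a cell stimulated by WUS protein from its neighbours. The good record of Axig1:Wus2 belongs to single-vector transformation, where a small amount of protein acts in the cell that makes it. As a source for surrounding cells, this weak cassette can fail completely, and a shared culture would spread that failure across every order.

The facility should adopt a plasmid in which the strong PLTP promoter drives both Wus2 and Bbm. Each client culture is combined with it at nine parts to one, with both at OD550 0.7. Shoots are matured under selection for the client's marker, rooted without selection and genotyped. A third to a half of trait-positive plants will probably carry morphogenes and must be rejected.

Because promoter strength has not been isolated as the cause, a trial with a reporter is prudent before routine service. Axig1:Wus2 can be retained for vectors whose morphogenes share the trait's T-DNA and are later excised.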